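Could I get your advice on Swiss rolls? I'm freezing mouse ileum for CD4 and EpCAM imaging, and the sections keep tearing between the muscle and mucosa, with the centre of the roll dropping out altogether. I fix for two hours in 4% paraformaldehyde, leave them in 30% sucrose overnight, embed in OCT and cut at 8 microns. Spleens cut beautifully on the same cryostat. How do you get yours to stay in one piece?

Most likely OCT isn't getting between the turns, leaving the centre unsupported and letting the blade pull the layers apart. Your good spleen sections suggest the cryostat is fine.

After the sucrose, blot the roll well and soak it in equal parts OCT and 30% sucrose for one to two hours, then in pure OCT for 30 to 60 minutes. Embed in fresh OCT, tease out any bubbles and freeze in isopentane chilled on dry ice. Roll snugly without stretching, and fill the hole left by the stick with OCT. If the centre still drops out, fix and cryoprotect the gut flat, then coat it with OCT as you roll.

Let the block equilibrate for 30 minutes at about minus 18 to 20 degrees Celsius and try 10 to 12 microns with a fresh blade. Collect on charged slides and air-dry for 30 to 60 minutes.

The block face is your quickest check. Gaps mean poor infiltration, while a sticky centre means leftover sucrose. If it looks solid but the muscle is already separated, flush and strip the mesentery more gently. For blocks you've already frozen, smear OCT into the face and refreeze, or use adhesive cryofilm.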